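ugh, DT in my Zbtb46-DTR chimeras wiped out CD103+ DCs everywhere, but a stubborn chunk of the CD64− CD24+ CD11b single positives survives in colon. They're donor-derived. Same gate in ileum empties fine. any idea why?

My bet is that the survivors are atypical macrophages, which Zbtb46-DTR largely spares. They're CD11c+ MHCII+ CD24+ but lack CD64, F4/80 and CD88, so they pass as DCs, and they're essentially absent from small intestine, which fits your ileum. Losing CD103+ DCs in the same colon shows the DT got there, and donor origin rules out radioresistant host cells.

Plot your gate as CD14 against CD26, using CD103+ DCs from PBS mice and CD64+ macrophages as references. Expect CD14+ CD26− survivors, with both CD26+ populations depleted. Don't dump CD14, since CD14+ CD26+ cells are DCs. CCR2 won't settle it, because both CD14+ subsets depend on it. The macrophages' lineage isn't fully established, so confirm by sorting.

Eosinophils are also CD11b+ CD24+ CD64− and can creep into a DC gate. Backgate your existing files, and if the survivors have very high side scatter, exclude them with Siglec-F.

Next come monocyte-derived cells with too little CD64 to gate out, especially after irradiation or a harsh digest. These should be CD26 low and CD88 or F4/80 positive, so gate DCs as CD26+ CD88−. If the survivors are small instead, suspect B cells or their doublets from colonic patches, and dump CD19.

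Less likely, they're real cDC2s that express less DTR or refill faster. Harvest 24 hours after a single 20 ng/g dose and compare with your usual endpoint. If they vanish and return, it's repopulation, and you need to dose at least every two days.

For the next run, add CD14, CD26, Siglec-F, CD88, Ly6C and CD19, and stain colon and ileum from DT and PBS chimeras together. Use counting beads and compare cells per colon, since a small contaminant looks huge once the DCs around it disappear. If the survivors were there in equal numbers without DT, tighten the gate and carry on. If they increase, suspect recruitment, since DC depletion in this model expands monocytes and neutrophils.

Sort them for a cytospin, looking for vacuolated macrophages, and Zbtb46 and Flt3 qPCR, with splenic cDCs as the positive control. Should they prove to be Zbtb46-low DCs, report them as spared, because more DT is unlikely to help.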